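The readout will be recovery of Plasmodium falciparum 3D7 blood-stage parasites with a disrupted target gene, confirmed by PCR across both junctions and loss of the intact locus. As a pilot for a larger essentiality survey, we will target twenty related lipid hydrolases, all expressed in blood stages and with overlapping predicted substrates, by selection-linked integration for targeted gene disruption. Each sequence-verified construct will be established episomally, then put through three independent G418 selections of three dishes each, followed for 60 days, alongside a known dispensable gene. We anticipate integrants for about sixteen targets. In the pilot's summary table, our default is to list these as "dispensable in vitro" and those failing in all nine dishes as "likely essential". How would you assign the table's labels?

The assay registers whether a parasite integrates the construct, expresses enough resistance marker to survive G418 and grows to detection within 60 days. Each label must follow from that chain.

For recovered lines, episomal survival or a retained gene copy could mimic disruption, but both junctions and loss of the intact locus address these possibilities. Overlapping substrates may allow one hydrolase to cover for another, yet the disrupted gene would still be individually dispensable. The method does leave an N-terminal fragment, so the inference requires that the truncation remove necessary catalytic residues, which can be read from the construct sequences.

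For failures, lethality is one explanation. Sequence verification and episomal establishment exclude a faulty plasmid or failed transfection, while nine dishes reduce the role of chance. The dispensable control shows that selection works at its own locus.

However, integration depends on each target's homology region, which must be short to truncate the protein early and may recombine poorly. Moreover, resistance after integration is driven by the target's own promoter. Expression in blood stages does not establish that this promoter is strong enough, or active for enough of the cycle, to protect against G418. A dispensable gene could therefore fail in all nine dishes, because every replicate shares the same obstacle. A viable but very slow-growing mutant could also be missed.

These risks are large enough to matter. If all twenty genes were dispensable, a technical failure rate of one locus in five would produce exactly the anticipated result, and a single control gene cannot estimate that rate.

Verified disruptions that remove the catalytic machinery should thus be labelled "individually dispensable in vitro". Targets failing throughout should be labelled "no disruptant recovered (0/9 dishes); essentiality unresolved", with "essential" reserved for those later shown to be required by conditional knockout.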